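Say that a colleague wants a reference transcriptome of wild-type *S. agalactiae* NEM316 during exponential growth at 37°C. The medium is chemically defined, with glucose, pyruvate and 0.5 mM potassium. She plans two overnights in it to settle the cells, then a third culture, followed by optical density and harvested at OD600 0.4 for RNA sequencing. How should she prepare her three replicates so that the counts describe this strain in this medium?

She should sequence *fabT* from the whole cultures she harvests and, if mutants arise only in defined medium, first try moving the preculture to Todd Hewitt broth. Each step follows from how the sample is produced.

Extracted RNA is pooled from all the cells present, so it represents wild type only while the population remains wild type. Each transfer carries forward whatever the previous culture selected. This medium selects mutations in *fabT* to high frequency within three cultures. FabT represses transcription of fatty acid synthesis genes, so a genetic change could be misread as a response to the medium.

Mutants can appear to grow normally, which means that detection needs DNA. A colony descends from one member of a mixture, which means that the DNA must come from the bulk culture. In a Sanger trace, each allele contributes signal roughly in proportion to its abundance. With mutant height m and wild-type height w, the mutant fraction is therefore about m/(m + w). A frameshift puts the templates out of register and produces overlapping traces.

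Locating the source requires controls. She should read the stock, plus triplicates in each medium after one and three passages. Mutants in the stock or broth require restarting from a verified colony. Uniformly clean traces support her original plan. Mutants restricted to defined medium point to reducing growth there.

Each generation doubles the density, so generations equal log2(final OD/starting OD), summed across defined-medium cultures. A single culture from 0.05 to 0.4 contributes three, and each overnight adds more.

She would thus grow three separate colonies overnight in Todd Hewitt, regrow them in fresh broth to about 0.4, save reference pellets, wash twice in defined medium and inoculate at about 0.05. She would note the lag separately and harvest while log OD rises linearly. Whether this shortening suffices has to be confirmed, so she should split each harvest for DNA and RNA, and make libraries from those whose *fabT* traces match the reference.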